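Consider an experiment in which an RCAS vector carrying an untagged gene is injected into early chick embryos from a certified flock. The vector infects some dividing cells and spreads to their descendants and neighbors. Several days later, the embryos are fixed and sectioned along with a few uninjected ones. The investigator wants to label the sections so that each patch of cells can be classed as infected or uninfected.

Most people would stain for Gag, using p19 or p27, and trust the result if the uninjected embryos were blank. To see why this fails, consider where the signal originates.

A cell contains Gag if the vector infected it or if it expresses an inherited provirus. Nearly all chickens carry such proviruses, and expression is common even in certified flocks. It can form small columns, so shape cannot separate the sources. Both sources make p19 and p27, so double staining cannot either.

Now let a fraction p of embryos express endogenous Gag. Then n independent controls are all blank with probability (1−p)^n. For p = 1/3, this is about 20% with four controls and 4% with eight. More controls can expose an affected flock, but flockmates differ, so they cannot establish an injected embryo's status. Expression is also local, so a blank opposite side cannot clear a patch. The evidence on prevalence is thin and confined to White Leghorn heads. Check your own tissue by staining about every fifth section of uninjected embryos.

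A valid marker must be something that only the vector supplies. Common vectors have envelopes of subgroups A–D, whereas the endogenous loci have E. The method follows from that difference.

1. Identify the vector's subgroup. If it is E, envelope cannot separate the sources, and a tag or reporter is needed.
2. Apply matching subgroup-specific chicken antiserum to paraformaldehyde-fixed cryosections overnight at 4°C, starting at 1:5000 for anti-A. Detect it with fluorescent anti-chicken IgY.
3. Titrate on infected and uninjected tissue, because anti-A has only unpublished support. Confirm that secondary-only sections and uninjected Gag-positive tissue are blank.
4. Lacking antiserum, use an in situ probe against the subgroup-specific regions of gp85.
5. Class patches by envelope signal, and test transgene expression separately, since infection does not guarantee it.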